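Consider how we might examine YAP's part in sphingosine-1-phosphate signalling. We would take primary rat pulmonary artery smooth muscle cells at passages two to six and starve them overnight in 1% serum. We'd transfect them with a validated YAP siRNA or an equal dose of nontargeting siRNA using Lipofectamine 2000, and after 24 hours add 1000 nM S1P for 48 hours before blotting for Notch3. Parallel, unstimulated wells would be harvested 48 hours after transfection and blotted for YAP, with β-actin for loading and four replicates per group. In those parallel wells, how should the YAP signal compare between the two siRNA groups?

We would expect the YAP siRNA to direct cleavage of YAP mRNA, after which the existing protein would decline through turnover and any cell division. Forty-eight hours is normally enough for this to show clearly on a blot, and the siRNA is already validated. The nontargeting sequence should leave YAP mRNA essentially intact. Since these wells receive no S1P, stimulation plays no part in the comparison.

We might ask whether lipid transfection itself could shift YAP levels, given that YAP responds to stress and cell density. However, both groups receive the same reagent and the same dose of RNA, under the same serum conditions and for the same time. Any effect that is independent of sequence would move the baseline in both. It could hide the knockdown only by driving YAP almost to the detection limit in the control wells too, which is implausible for a routine transfection. The nontargeting group is thus the right baseline.

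We would normalise each YAP band to β-actin and compare the four replicates per group. Some YAP will remain, because primary smooth muscle cells do not all take up siRNA and silencing is incomplete. The YAP signal should be clearly lower with YAP siRNA, at a rough estimate 20 to 50% of the nontargeting level, while β-actin stays similar in the two groups.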